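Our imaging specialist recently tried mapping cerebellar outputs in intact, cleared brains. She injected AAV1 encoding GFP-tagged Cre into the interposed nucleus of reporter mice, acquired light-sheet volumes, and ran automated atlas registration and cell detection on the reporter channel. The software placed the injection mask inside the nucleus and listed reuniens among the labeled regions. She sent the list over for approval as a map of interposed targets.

Most people would first check the injection mask, but it can miss parabrachial neurons infected by virus that probably drained along the superior cerebellar peduncle. Those neurons can label reuniens themselves.

Reslice the GFP channel along that tract and examine the complete ipsilateral parabrachial nucleus. With acquisition matched, and allowing for depth, look for nuclei approaching core brightness, well above those in ventrolateral thalamus. Reject brains with many. Brightness is an unvalidated guide, so leave reuniens unassigned until a retrograde tracer placed there labels interposed neurons.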